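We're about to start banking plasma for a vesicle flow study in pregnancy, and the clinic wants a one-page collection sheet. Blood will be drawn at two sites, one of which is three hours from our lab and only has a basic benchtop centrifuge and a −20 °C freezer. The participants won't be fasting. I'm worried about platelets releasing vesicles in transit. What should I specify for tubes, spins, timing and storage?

Spin at both sites before transport, since shipping whole blood is your biggest platelet risk. Specify 3.2% citrate tubes, a 21-gauge needle and a light tourniquet. Discard the first 2 to 3 mL, fill completely, invert gently and keep upright at room temperature.

Within an hour, spin twice at 2,500 g for 15 minutes without the brake, transferring plasma each time and leaving 1 cm above the cells or pellet. If the benchtop only reaches 1,500 g, use two 20-minute spins at both sites.

Freeze 250 to 500 µL aliquots. Hold them at −20 °C (not frost-free) for a week at most, ship on dry ice and bank at −80 °C, mirroring that hold locally.

Request no fatty meal beforehand, and record last meal, gestational age, haemolysis, and draw, spin and freeze times.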